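CD107a appears on a T cell's surface when the cell releases its granules. It can reveal recognition of normal tissue while the cytokine TNFα stays near background, probably because cytokine production needs stronger stimulation. A screen using TNFα alone can therefore pass a self-reactive receptor.

Enzymes that activate amino acids offer a second case. Their customary assay puts radioactivity into ATP only when the reaction reverses. A working enzyme can give nothing, probably because it scarcely runs backwards, although trapping its forward product reveals activity. In each case, the signal has a prerequisite that the activity lacks.

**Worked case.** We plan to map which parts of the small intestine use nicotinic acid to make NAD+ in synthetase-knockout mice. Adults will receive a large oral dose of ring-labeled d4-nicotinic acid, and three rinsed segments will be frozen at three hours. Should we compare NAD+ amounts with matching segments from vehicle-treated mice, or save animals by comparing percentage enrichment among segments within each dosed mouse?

Enrichment has its own prerequisite, corresponding to cytokine production or reversal: the product must inherit the ring. A segment making NAD+ without that inheritance would be mapped as inactive, however strong its response.

Such synthesis can occur in knockout intestine. BST1 is probably responsible, since it can exchange the labeled base of nicotinic acid riboside (NAR) for endogenous nicotinamide. The unlabeled nicotinamide riboside (NR) then becomes NAD+ without the synthetase.

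Choose the vehicle comparison, ideally adding wild types to confirm that the tracer works. Quantify M+0 through M+4 per tissue mass, correcting for natural abundance, and map the dosed-minus-vehicle differences in total and unlabeled NAD+. Where these roughly agree, increased labeled NAR and unlabeled NR support exchange. Without those intermediate changes, mark the route as unresolved, since slower NAD+ consumption could also enlarge the pool.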